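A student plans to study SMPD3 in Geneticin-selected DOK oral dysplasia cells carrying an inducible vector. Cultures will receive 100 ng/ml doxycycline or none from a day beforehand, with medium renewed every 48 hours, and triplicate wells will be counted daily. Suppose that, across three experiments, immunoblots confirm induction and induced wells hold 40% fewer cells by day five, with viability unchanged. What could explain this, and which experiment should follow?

I picture one of these cells taking up doxycycline and, over the next several hours, accumulating neutral sphingomyelinase 2 at its Golgi and plasma membrane. The enzyme turns sphingomyelin into ceramide, which can favour Rb dephosphorylation and delay S phase. The cell stays alive but divides later. A 40% deficit is only about three quarters of a doubling lost over five days, so modest slowing would suffice.

Could the cell be responding to doxycycline itself, which its control never meets? Doxycycline can impair mitochondrial translation, but substantial growth effects generally need micrograms per millilitre, roughly ten or more times this dose. I doubt it could account for 40%. Might induction fade between feeds? Some drug will decay, but renewal every 48 hours normally sustains expression, and the immunoblots show that the protein is there. Any dip would tend to shrink the difference.

My reading is that SMPD3 slows proliferation, most likely through a ceramide-dependent G1 delay, with death an unlikely contributor given the unchanged viability. I would next run an EdU pulse with DNA-content flow cytometry on induced and uninduced cells around day three, while both are subconfluent. I expect fewer cells in S phase and more in G1. Including a similarly expressed, catalytically inactive SMPD3 line, with and without doxycycline, would test whether the slowing requires enzyme activity and also cover the drug exposure.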